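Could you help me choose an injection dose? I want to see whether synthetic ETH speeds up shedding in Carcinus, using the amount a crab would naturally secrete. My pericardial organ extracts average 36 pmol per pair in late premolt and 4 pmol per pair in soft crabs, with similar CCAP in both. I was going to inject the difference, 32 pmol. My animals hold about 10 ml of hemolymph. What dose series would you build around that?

Before using that difference, find out whether each organ still had its anterior and posterior bars when it was extracted. Most ETH lies on those bars, beside the branchiocardiac veins, and in soft crabs they are nearly transparent and tear readily. Leaving them behind can lower the yield around twentyfold, enough to account for your whole 32 pmol. CCAP would hardly register the damage, since the remaining trunks contain plenty. Only a marker confined to the same regions could reveal it.

If you have no anatomical records, drop the subtraction and base the dose on circulating hormone. Sample hemolymph at closely spaced points through ecdysis, and confirm by HPLC that the immunoreactivity co-elutes with synthetic ETH. Then use amount = concentration × hemolymph volume. A peak near 2 nM, or 2 pmol/ml, gives about 20 pmol in your crabs. Bracket that provisional dose, perhaps threefold each way, include saline controls, and measure the titer achieved, because the calculation ignores clearance. Describe the dose as matching the peak concentration, since the total secreted remains unknown.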